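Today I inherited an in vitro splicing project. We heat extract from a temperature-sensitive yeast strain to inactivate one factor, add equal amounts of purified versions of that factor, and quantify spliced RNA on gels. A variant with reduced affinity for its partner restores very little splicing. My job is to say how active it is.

Heating may have left the old factor bound to its partner, where it could exclude my weak binder while yielding to wild type. I will make extract from a promoter-shutoff strain, confirm by blot that the factor is gone, and repeat the additions with identical heating and assay temperatures. Selective recovery of the weak binder would suggest competition, while continued failure would implicate the variant itself. If the factor self-associates, I will also recheck active variants, since mixed complexes can disguise faults. Results elsewhere conflict, so I need this comparison for our extract.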